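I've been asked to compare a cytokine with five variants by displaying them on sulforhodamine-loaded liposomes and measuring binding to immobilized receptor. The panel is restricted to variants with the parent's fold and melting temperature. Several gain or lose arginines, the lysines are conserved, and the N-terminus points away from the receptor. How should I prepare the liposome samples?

Most people would worry about misfolding, but the panel's entry criteria already address that.

I'm more interested in the fact that six different molecules must each be joined to a reporter. An added group brings its own size and charge, and the disturbance depends on the surface it meets, so uniform treatment can produce uneven bias. I remember that dye-labelled peptides assembling into fibers appear to mix differently according to which gets which dye, probably because the dyes perturb them unequally.

My dye is a whole negatively charged liposome. If I used EDC/sulfo-NHS, each protein's surface would help determine its own linkage. A variant that attached sparsely or face down would read low, and I'd wrongly discard it.

Conserved lysines are no protection. A few other substitutions, perhaps especially arginine changes, can wipe out a competent binder's signal, probably by shifting coupling yield and orientation. I can't tell which variants would suffer, so I'll choose the site myself.

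All six get an N-terminal Avi-tag and BirA biotinylation for two hours at 30 °C. I'll remove free biotin thoroughly and check for a near-complete gel shift, adding threefold excess neutravidin after boiling and cooling. Then I'll split one neutravidin liposome batch, titrate from around 1–4 nM protein at 1 µM lipid, and compare matched loadings without passing the signal peak.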